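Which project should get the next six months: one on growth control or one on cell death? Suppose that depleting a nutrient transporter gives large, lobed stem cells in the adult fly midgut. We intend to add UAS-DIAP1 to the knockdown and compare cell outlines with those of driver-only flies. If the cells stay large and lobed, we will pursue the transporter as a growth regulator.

The deciding comparison changes two things at once, the transporter and DIAP1. That matters because DIAP1 alone enlarges these cells, as is known for one line under esgSu(H) in mated females' posterior midguts at 29°C.

Let C be mean area with the driver alone, D with DIAP1, and B with both DIAP1 and knockdown. Then:

B − C = (B − D) + (D − C).

The planned difference can therefore be positive entirely through D − C, the inhibitor line's contribution. Only a positive B − D supports persistent enlargement. If B and D are similarly raised, the knockdown's effect may have persisted or been replaced, which favours neither project.

It follows that you must measure D. Express the same DIAP1 line with the same driver in age-matched flies, induced and imaged alongside the rest.

Convolution rises with area, with or without DIAP1, so lobing inherits the ambiguity. Comparing similarly sized cells is a workable response, with all cells also analysed in case selection hides a real effect.

Choose the growth project on this evidence only if B exceeds D.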